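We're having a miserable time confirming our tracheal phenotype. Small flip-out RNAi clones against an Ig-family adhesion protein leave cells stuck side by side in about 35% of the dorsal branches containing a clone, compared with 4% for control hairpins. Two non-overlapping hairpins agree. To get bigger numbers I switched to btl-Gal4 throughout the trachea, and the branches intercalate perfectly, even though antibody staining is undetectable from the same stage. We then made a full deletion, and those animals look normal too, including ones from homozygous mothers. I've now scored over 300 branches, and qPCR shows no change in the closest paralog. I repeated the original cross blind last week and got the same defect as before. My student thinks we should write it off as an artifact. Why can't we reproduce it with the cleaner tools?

Your cleaner tools probably removed the cause, which is a mismatch between neighbors. Cells with unequal adhesion may fail to slide past each other, while a uniformly depleted branch intercalates normally. Two independent hairpins and a blind repeat argue against an artifact.

Rescore your existing images for whether stuck pairs straddle clone boundaries, recording the flanking cells' genotypes too. Mismatch predicts that mixed pairs stick, while pairs of knockdown cells behave normally, except perhaps where they border wild-type cells.

Then make the same RNAi clones in the homozygous deletion background. With no protein to differ between cells, the defect should vanish. If it persists, suspect off-target effects or the clone induction conditions. Confirm with deletion clones by MARCM or, if embryonic clones are too scarce, flip-out re-expression in the null, which should recreate the defect. That would show that an imposed imbalance disrupts intercalation, leaving open whether a natural one drives it.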